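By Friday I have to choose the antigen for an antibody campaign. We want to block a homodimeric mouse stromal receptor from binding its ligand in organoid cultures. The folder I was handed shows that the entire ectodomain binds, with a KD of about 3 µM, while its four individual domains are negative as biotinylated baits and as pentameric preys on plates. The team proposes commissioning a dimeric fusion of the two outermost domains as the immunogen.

The antigen choice depends on where the ligand binds, and I do not know that yet. An inner domain could hold the whole site, leaving us immunising against the wrong region. Domains taken from homodimers can look inactive in either plate arrangement yet show near-intact affinity by surface plasmon resonance, so I will measure all four before ordering.

I need streptavidin surfaces carrying about 150 response units of tag reference, and each domain or the entire ectodomain at 150 × its mass / tag mass. Monomeric ligand, fresh from gel filtration, goes over at 0.3 to 30 µM and 20 µl/min. I will subtract the reference and fit R = Rmax × C / (KD + C), where R is the plateau and C is ligand concentration.

Any domain that reproducibly gives specific, saturable binding near the ectodomain's KD becomes my preferred antigen, though its antibodies will still need testing for blockade. Nobody knows how common these missed domains are. If all remain negative at higher loading, I will delay the order, check folding and oligomeric state, and test pairs and forced dimers.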